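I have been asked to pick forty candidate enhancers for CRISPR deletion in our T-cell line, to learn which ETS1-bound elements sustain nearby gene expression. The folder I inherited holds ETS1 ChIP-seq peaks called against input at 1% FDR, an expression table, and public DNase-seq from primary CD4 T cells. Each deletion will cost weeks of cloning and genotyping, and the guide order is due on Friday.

Most people would sort the distal peaks by significance and take forty. But beating input does not establish binding. A quarter or more of the full list could sit in closed chromatin, mainly at distal positions, and those calls would probably fail ChIP-qPCR. I could spend months deleting unbound DNA. Since ETS1 favors open sites, I will first require each peak's best 250 bp to overlap a DNase-sensitive region, and rank only the survivors. The CD4 map shares our lineage, so it will do. This rule has had little testing, so I will assay some keepers and rejects by qPCR.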